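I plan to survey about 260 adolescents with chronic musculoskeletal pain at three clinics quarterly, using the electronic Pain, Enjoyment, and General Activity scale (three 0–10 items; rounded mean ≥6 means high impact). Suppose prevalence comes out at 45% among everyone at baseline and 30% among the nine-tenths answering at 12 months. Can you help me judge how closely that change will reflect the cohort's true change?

The main thing that could separate your observed change from the true one is who goes missing. If the worst-affected adolescents stop answering, prevalence will fall even without improvement, but your response rate puts a firm limit on that effect.

At baseline, about 117 of 260 have high-impact pain. At 12 months, about 70 of 234 do, and 26 are unobserved. If none of those 26 had high-impact pain, the cohort's prevalence would be 27%, and if all did, it would be 37%. Erasing the fall would require 47 additional cases among only 26 people, so dropout cannot explain it. Even if the missing adolescents had twice the responders' prevalence, the overall figure would be 33%, just three points above your estimate.

You might also wonder about regression to the mean, since patients often attend clinics during a bad spell and some will sit close to the cut-off. That could contribute appreciably to the fall. However, a flare that settles is a real change in that adolescent's state, so this mainly limits attributing the improvement to treatment. Your quarterly surveys will show whether the drop comes early and whether it lasts.

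The observed 15-point fall should therefore reflect this cohort's change in questionnaire-defined high-impact pain quite closely. The true fall must lie between about 8 and 18 points whatever happened to the nonresponders, and it would be about 12–15 points if they were as badly affected as responders or up to twice as often. I would report the 15 points with those bounds, and use the missing participants' earlier scores to judge where in that range the answer probably lies.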